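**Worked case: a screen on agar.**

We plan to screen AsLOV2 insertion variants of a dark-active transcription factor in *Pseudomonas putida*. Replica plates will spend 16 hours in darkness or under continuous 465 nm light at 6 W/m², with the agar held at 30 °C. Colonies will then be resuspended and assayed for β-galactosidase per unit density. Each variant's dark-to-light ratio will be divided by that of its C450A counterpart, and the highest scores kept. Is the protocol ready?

Long illumination usually raises fears of bleaching the reporter, but this assay uses no fluorescent protein.

The weaker point is a correction that takes a minimally changed copy of the sensor to have no response at all. If the reference retains some of the activity being measured, the baseline is inflated, especially when the stimulus is strong or lasting. Movement researchers meet this when they ask volunteers to reach without deliberate aiming: some aiming probably persists, and is counted as unconscious adaptation.

Here C450A is the supposed blank, and it has all night to respond. If a variant and its counterpart both fell tenfold, the score would be one, and an excellent switch would be thrown away.

This exposure does turn C450A hybrids off in shaken *E. coli*, so the mutation should be counted on only for brief handling light. Colonies of another species may differ, and need a pilot. Expose a few C450A hybrids for several durations up to the full 16 hours, alongside dark replicas, the insert-free factor and a factor-free strain. Switching should appear as a decline toward background while the insert-free factor holds steady. Unless C450A proves unresponsive over the whole schedule, correct the scores with the insert-free factor's ratio instead.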